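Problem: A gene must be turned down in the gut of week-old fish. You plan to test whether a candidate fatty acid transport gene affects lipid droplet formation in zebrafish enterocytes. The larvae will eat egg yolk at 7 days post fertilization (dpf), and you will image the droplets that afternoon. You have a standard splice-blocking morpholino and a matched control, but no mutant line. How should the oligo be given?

Solution: Put it in the water. Oligo injected into eggs is wearing off by this age, whereas plain soaking gives partial, useful gut knockdown without gavage or a carrier. Immerse 6 dpf larvae in 20 µM morpholino for 24 hours and keep it present during the meal. Treat siblings identically with the control. Allow longer for a stable protein, since existing copies must decay. Efficacy against your gene isn't established, so unchanged droplets would not clear it of a role. Start with the soak, and image the mid-intestine first, where uptake is visible.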